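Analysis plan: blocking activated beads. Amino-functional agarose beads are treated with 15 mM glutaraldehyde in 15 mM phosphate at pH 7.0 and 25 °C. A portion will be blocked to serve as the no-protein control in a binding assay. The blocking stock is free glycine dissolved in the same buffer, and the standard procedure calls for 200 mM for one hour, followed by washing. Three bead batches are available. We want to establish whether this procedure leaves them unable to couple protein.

A hasty verdict that 200 mM is too concentrated would blame the blocker for salt it does not contain. That concern belongs to amine hydrochlorides, such as lysine hydrochloride, and to basic amines neutralized with hydrochloric acid. With those, a higher dose brings more chloride, which can slow the reaction with glutaraldehyde, so a concentration series with a salt-matched control is warranted.

This stock is free glycine. At pH 7 it is almost entirely a zwitterion with no net charge, brings no counterion, and needs very little pH adjustment. There is no added salt to match, and we will use the customary excess.

1. We will check the stock pH, then block a portion of each batch with 200 mM glycine for one hour at 25 °C with gentle mixing. We will confirm that the pH holds.

2. We will wash the beads thoroughly and test the final wash with a direct aldehyde assay, using fresh buffer as the blank. Bead color will not count as evidence, because some adducts are colorless.

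3. From each batch, we will also prepare washed beads that were activated but left unblocked, and beads that were never activated.

4. We will incubate equal volumes of all three preparations with the same amount of albumin, wash off loosely held protein, and recover the unbound material. Retained protein is the amount added minus the amount recovered, corrected with protein-free bead blanks.

5. We will calculate remaining coupling capacity as (blocked − never activated)/(unblocked − never activated), using retained protein for each term, and report each batch separately.

6. We will accept the procedure if the wash reads at blank level and remaining capacity is below a limit set beforehand from the binding assay's tolerable background. Otherwise, we will extend blocking and washing and test again.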